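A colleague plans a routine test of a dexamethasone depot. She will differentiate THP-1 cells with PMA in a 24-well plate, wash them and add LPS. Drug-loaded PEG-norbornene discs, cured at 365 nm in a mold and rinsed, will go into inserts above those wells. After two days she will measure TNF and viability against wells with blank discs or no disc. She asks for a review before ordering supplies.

THP-1 macrophages and a light-cured PEG gel in one protocol deserve a second look. When these cells are differentiated on plastic, harvested and encapsulated, they can survive poorly under conditions that they tolerate well as monocytes. Injury during detachment and sensitivity to curing radicals are both possible reasons. The outcome varies among labs, so anyone embedding them should check survival in their own gel.

Her cells, however, are assayed in the wells where they were differentiated. Nobody lifts them, and the discs are cured and rinsed before they reach the plate. The encapsulation problem cannot arise. Differentiating monocytes inside a gel would only add work and change the question, which concerns drug released from a cell-free depot.

Her controls suit that question. Blank discs will reveal any effect of the material itself, and the viability measurement will help distinguish suppressed TNF secretion from a loss of cells. She should differentiate on plastic and run the experiment as written.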